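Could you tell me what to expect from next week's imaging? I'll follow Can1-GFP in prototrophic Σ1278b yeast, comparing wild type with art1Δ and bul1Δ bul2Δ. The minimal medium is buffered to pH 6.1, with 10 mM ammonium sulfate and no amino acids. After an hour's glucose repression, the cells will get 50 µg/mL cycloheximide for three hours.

Whenever a prediction rests on knocking out one pathway and looking at the finished state, I ask whether the cell has another means of getting there. If so, the mutant can look normal and an important protein gets overlooked. That happens to Can1 in proline-grown cells, where cycloheximide internalises it without Art1 or Bul1/2, for reasons nobody has established. Arginine, and possibly lysine or histidine, can also open a way in through Art1.

Your cells grow on ammonium with none of those substrates. Under these conditions, removing Bul1/2 alone essentially abolishes the response, so you can read the mutants at face value.

Run it unchanged, and compare each strain's membrane-to-interior intensity ratio with its untreated value. Expect a clear fall in wild type, a similar fall in art1Δ, and a persistent bright rim, with little change in the ratio, in bul1Δ bul2Δ.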